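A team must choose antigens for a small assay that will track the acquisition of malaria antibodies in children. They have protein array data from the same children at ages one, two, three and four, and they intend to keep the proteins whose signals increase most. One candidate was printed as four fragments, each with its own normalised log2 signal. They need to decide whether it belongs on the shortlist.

**Question 1. Why might ranking by each protein's brightest fragment wrongly exclude this candidate?**

One fragment could be high by age one and stay there, through a biological plateau or assay saturation. If the other three rose by two log2 units without overtaking it, the maximum would show no gain. A check for changes in the winning fragment would raise no alarm.

**Question 2. What should the team examine before ranking?**

They should compute Pearson correlations between fragments across each child's visits, then average over pairs and children. A strongly recognised protein with no better agreement than unreactive proteins needs its fragments plotted and its raw intensities inspected. Masking has little evidence beyond one bacterial protein family, so it cannot be assumed here.

**Question 3. If the pattern is present, which score should determine the shortlist?**

They should use (x₁ + x₂ + x₃ + x₄)/4 at every age, where each x is a log2 signal. The brightest fragment stays because it may carry the strongest real response. The hypothetical gain becomes 2 × 3/4 = 1.5 units. Averaging still dampens the rise, so they should review individual fragments before rejecting a candidate.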